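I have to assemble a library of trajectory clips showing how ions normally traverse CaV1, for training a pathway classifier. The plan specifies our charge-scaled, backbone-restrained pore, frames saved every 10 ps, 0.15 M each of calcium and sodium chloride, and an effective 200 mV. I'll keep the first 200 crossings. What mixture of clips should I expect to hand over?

This treats events gathered under a strong push as a fair sample of those under a weak one. Yet extra energy can help a difficult pathway proportionally more than an easy one. A collection made that way may be full of what ought to be exceptions.

The easy pathway in this filter is an arriving calcium ion knocking a resident one onward. The exception is sodium getting past the residents. Raising the voltage probably relaxes their block or eases the detour, though I can't say which. My library would overrepresent sodium, and the classifier would learn that its passage is commonplace.

I should expect something like a hundred clips of each ion. At 200 mV this model has almost no selectivity, whereas at 100 mV the same number of clips should include only a handful for sodium. That is a known behaviour of the model, and I couldn't have calculated it from the barriers. Nor does it tell me what real channels do at 200 mV.

I'll collect the library at 100 mV instead, checking that scaling factor × field × box height gives that value. At roughly four calcium crossings per microsecond, I need about 50 µs across replicates. Every clip will carry its effective voltage, and any made at 200 mV will go in a separate set.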